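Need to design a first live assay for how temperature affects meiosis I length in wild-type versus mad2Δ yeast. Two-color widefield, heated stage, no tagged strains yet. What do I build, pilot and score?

I'd time prophase exit to metaphase I separately from metaphase I itself, since mad2Δ can lengthen the first while shortening the second.

1. Build wild-type and mad2Δ SK1 diploids with Mtw1-tdTomato and Rec8-GFP. Spc42-mCherry can replace Mtw1 if only metaphase matters. Avoid Cdc14 as the anaphase marker, since release can precede kinetochore splitting in mad2Δ. Check sporulation and spore viability against untagged parents.
2. Sporulate at 30°C for about four hours, mount on concanavalin A, then shift, so that meiotic entry happens under identical conditions.
3. Pilot 25, 30 and 33°C, since meiosis often fails around 34°C and above. Measure temperature in the dish, because oil objectives draw heat away.
4. Image both strains side by side every three minutes, with seven slices 1 µm apart. Compare completion with barely illuminated fields to detect phototoxicity.
5. Score kinetochore reclustering (prophase exit), splitting (metaphase I), bulk Rec8 loss (anaphase I), poleward separation and failures in about 50 cells per condition on three separate days, then test whether the genotype difference in each interval changes with temperature.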